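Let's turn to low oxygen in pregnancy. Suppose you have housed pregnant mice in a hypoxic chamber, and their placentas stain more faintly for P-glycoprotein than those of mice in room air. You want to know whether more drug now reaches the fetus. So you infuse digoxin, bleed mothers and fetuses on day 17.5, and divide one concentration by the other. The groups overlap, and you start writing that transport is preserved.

Before you finish that sentence, follow the molecule. It enters the first of two syncytial layers. The pump waits on the facing membrane of the second. But gap junctions run from one cytoplasm straight into the other, and digoxin, which is narrow and slow to cross lipid, apparently takes that corridor. You could remove the pump altogether and barely move your ratio. Digoxin's fine reputation in brain tells you nothing about this tissue.

What you need is something greasy and too wide for the corridor, and that means paclitaxel. At this age, complete loss of the pump should raise its ratio around sevenfold. Give about 3 µg/h under the skin for 48 hours, and check that levels have flattened.

Then dialyse maternal and fetal plasma from both oxygen groups to equilibrium, because only free drug crosses. Multiply each concentration by its own free fraction before dividing fetal by maternal. Skip that and you will be about threefold too low.

The corridor is our best explanation, though it lacks direct proof. Include an inhibitor or knockout group to see that your probe responds.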